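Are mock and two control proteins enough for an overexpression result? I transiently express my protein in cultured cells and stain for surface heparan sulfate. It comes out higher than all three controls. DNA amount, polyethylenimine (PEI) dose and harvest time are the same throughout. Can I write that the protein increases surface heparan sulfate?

Not yet. All your controls share PEI, which itself lowers surface heparan sulfate. A protein that counteracts this would give exactly your pattern without changing resting levels.

Set up the same plasmids with Lipofectamine and PEI side by side, plus cells given nothing. Check that the lipid mock stains like those untreated cells, and try electroporation if it doesn't. Check for comparable surface expression too. Your sentence is supported if the increase appears with both methods and exceeds untreated staining. A PEI-only climb back toward that baseline points to protection, so report it as reagent-dependent.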